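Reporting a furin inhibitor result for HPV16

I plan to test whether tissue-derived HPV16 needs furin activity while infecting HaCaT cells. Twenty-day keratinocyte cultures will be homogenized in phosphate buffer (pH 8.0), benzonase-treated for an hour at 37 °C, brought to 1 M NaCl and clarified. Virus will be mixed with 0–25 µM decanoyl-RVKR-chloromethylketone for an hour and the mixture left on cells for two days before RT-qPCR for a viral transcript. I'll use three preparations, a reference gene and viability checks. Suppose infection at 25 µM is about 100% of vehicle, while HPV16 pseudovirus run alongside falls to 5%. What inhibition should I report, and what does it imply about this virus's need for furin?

The virus spends an hour at 37 °C in tissue homogenate before it meets the inhibitor. Furin acts by cutting the minor capsid protein L2, and particles that have already been cut can bypass the drug, so it is reasonable to ask whether the harvest could create the resistance.

To turn a result like the pseudovirus's 5% into about 100%, that hour would have to process nearly all the infectious particles in all three preparations. The conditions are poor for this. Furin and its close relatives need calcium, while your phosphate buffer has none added and dilutes what the tissue supplies. A pH of 8.0 is above furin's optimum, and the L2 site is largely hidden in mature capsids until cell-surface binding exposes it. Limited cleavage during harvest would leave the remaining virus sensitive and give partial inhibition, which is not what you see. Harvest is therefore an unlikely explanation.

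Report approximately 0% inhibition at 25 µM, with the confidence interval from your three preparations, alongside 95% inhibition of pseudovirus. The pseudovirus result shows that the drug blocks furin-dependent entry in these cells under your conditions. Provided that viability and the reference gene are steady, the unchanged viral transcript means that infection proceeded normally.

The implication is that tissue-derived HPV16 does not detectably need furin, or the related convertases blocked by this compound, while infecting HaCaT cells. Keep the claim to that stage of the life cycle. The particles may have had their L2 cleaved during their days of assembly and maturation in the tissue, or they may enter without cleavage, and either would produce your result.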